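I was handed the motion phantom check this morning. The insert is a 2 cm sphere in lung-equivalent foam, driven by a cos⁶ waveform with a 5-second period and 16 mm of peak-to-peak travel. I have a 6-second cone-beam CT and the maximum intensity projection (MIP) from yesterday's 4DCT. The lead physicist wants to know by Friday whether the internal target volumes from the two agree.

The 16 mm is peak to peak, so the amplitude is 8 mm from center, and the sphere travels less than its own diameter. That decides how I read the fast scan.

I would worry if this sphere were moving 15 mm or more to each side. With cos⁶ motion that large, the inhale positions appear in too few projections to contour, and the outline abruptly collapses to about 1.2 times the static volume. Up to 10 mm amplitude, though, the fast scan should show the whole envelope. My case is in that range, so the ordinary comparison will do. The scan also covers a full 5-second cycle, so I don't need repeats to catch missed phases.

The static volume is πd³/6, or 4.2 cc. Adding πd²A/2, with d = 2 cm and A = 0.8 cm, gives a swept volume of 9.2 cc.

I'll threshold both images at −600 HU, remove artifacts in one fixed lung window, and register on the stationary phantom body. If both volumes approach 9 cc and Dice overlap is around 0.8, I'll report agreement.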